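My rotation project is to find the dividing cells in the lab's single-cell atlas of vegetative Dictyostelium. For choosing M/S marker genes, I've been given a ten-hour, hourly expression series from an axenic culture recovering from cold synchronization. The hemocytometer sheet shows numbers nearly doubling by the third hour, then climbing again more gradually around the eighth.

That neat first doubling is tempting, but it poorly reflects normal M/S expression. Transcripts also lead division, and growth genes are peaking by hour 3, so anchoring there could flip my labels.

I'll use the lead-up to the second doubling, keeping genes that peak at hours 5–7 and significantly exceed their hour-3 level. Hours 0–2 stay out, however mitotic their annotations look. Since these timings have little evidence behind them, I'll check when the atlas's cytokinesis-cluster and growth-cluster markers peak in my series and adjust the windows to match.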